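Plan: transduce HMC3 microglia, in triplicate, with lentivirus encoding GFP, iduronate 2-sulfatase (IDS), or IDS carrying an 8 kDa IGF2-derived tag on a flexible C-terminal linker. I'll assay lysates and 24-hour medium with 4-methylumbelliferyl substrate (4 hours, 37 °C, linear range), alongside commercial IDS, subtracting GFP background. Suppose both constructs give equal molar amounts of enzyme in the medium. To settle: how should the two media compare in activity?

The two media should have about the same activity after GFP subtraction, with both clearly above background.

Could the tag lower activity per molecule? It would have to disrupt folding or cover the catalytic pocket. However, it is a small, separate domain on a flexible C-terminal tether, while the catalytic formylglycine lies near the N-terminus, within the folded core. The small substrate needs little clearance, and substantial misfolding would tend to cause retention in the endoplasmic reticulum, which fits poorly with equal amounts in the medium. Both enzymes also depend on the same cellular activation machinery. In the linear range, equal molar amounts should therefore release similar amounts of 4-methylumbelliferone.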